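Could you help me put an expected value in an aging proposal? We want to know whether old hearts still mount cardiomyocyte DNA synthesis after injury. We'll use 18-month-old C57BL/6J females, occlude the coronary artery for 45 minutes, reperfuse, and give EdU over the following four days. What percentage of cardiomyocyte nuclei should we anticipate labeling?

Your percentage needs a pilot, because EdU given that early would miss any later synthesis. Young adult FVB/NJ males with permanent ligation peak around days 12–15, at just 0.5% of border zone and 2% of infarct zone cardiomyocyte nuclei. Their first-week labeling is roughly tenfold lower, or lower still. Your model's timing could differ.

Dose separate groups of at least three injured mice identically on days 4–7 or 12–15, collect two days after dosing ends, and count blind. If early labeling matches or exceeds late, with more than a few positive cardiomyocyte nuclei per heart, locate your peak using staggered four-day windows. If late labeling is much higher, use days 12–15.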